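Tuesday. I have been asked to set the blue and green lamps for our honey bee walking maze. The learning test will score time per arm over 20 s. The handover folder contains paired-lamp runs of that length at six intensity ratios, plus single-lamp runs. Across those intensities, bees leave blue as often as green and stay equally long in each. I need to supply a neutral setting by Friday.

Ordinarily I would equalise time, which misleads when one colour holds bees longer and gets dimmed until it loses first entries. UV can end up with only about a third of them. Here, though, stays are equal, so equal time implies roughly equal entry. The calibration also uses the test's own readout and window.

I will therefore match on time. I will fit (blue time − green time)/(their sum) against log ratio and take the zero. The routine confirmation with fresh bees will show first entries and the time course too.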